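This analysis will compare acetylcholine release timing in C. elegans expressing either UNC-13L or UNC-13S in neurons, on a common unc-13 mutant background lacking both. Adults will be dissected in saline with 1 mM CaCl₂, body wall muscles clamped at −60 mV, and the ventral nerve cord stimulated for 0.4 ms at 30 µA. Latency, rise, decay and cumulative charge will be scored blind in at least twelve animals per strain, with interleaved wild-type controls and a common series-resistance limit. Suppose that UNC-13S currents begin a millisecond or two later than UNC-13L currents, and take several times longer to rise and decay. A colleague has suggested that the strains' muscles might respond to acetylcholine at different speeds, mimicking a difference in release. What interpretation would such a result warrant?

An evoked current combines the timing of vesicle fusion with the muscle's response to each vesicle, so the colleague's suggestion is physically possible. Body wall muscle has rapidly desensitising ACR-16 receptors and slower levamisole-sensitive receptors, and a shift towards the latter could prolong the current. However, the strains share a background and differ in a protein expressed in neurons, so any muscle change would have to be indirect. It would also have to slow the rise severalfold and delay onset by a millisecond or two. Acetylcholine crosses the cleft in microseconds, and both receptor types open rapidly at synaptic concentrations, so altered receptor composition is a poor explanation for the whole pattern.

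Spontaneous miniature currents in the same recordings offer a direct check. A muscle slow enough to explain the result would have markedly slower miniature events, whereas dispersed release would leave their shape essentially unchanged. The latter is much more likely here.

Recording conditions could also distort timing, since series resistance filters currents and a smaller response crosses a fixed detection threshold later. The common resistance limit and interleaved controls make severalfold strain-specific filtering implausible. Threshold effects could contribute to the measured latency, but simply scaling down a current does not lengthen its fractional rise time or decay constant. Comparing peak-normalised traces and normalised cumulative charge separates size from timing.

The result would therefore warrant a presynaptic interpretation: UNC-13L supports fast, tightly synchronised acetylcholine release, whereas UNC-13S supports later, more prolonged release under these conditions. This fits UNC-13L priming vesicles close to calcium channels and UNC-13S priming them further away, although kinetics alone do not distinguish distance from differences in the fusion machinery's calcium response. Greater sensitivity of UNC-13S release to the slow calcium buffer EGTA, loaded into the neurons, would support that further claim.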